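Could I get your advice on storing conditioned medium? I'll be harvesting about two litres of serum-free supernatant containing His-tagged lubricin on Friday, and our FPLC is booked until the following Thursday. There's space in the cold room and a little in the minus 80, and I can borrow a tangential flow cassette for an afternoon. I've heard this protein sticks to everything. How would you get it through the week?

I'd concentrate it on Friday and freeze it. Spin out the cells, pass it through a 0.22 µm PES filter, and add EDTA-free protease inhibitors and 0.01% Tween 20 to limit sticking. Omit the Tween if the protein is for lubrication assays, surface work or mass spectrometry.

Use a 30 to 100 kDa cassette, ideally regenerated cellulose, to reach about 150 to 200 mL, stopping sooner if it turns viscous. Exchange with five volumes of 20 mM HEPES, 500 mM NaCl, pH 7.5, which also removes medium components that strip nickel. Then recirculate a little buffer with the permeate closed and pool that rinse, since it can hold a good share of your lubricin.

Snap-freeze in polypropylene tubes, three-quarters full, and store at minus 80. Thaw in the cold room on Wednesday night and spin before loading. Save samples of the feed, permeate and concentrate so a blot can trace any losses.

If the cassette falls through, six days in the cold room is usually fine for sterile-filtered medium with inhibitors and 0.02% azide, though some clipping is possible. You could also skip the wait by batch-binding overnight to a stripping-resistant resin such as Ni Sepharose excel and eluting by gravity.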